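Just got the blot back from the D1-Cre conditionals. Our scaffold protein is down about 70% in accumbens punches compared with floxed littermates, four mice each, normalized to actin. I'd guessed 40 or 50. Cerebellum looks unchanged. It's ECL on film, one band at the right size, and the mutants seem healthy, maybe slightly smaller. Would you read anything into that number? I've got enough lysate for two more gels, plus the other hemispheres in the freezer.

I wouldn't read much into it yet, because film can easily turn a 50% drop into an apparent 70%. Faint bands fall below its useful range while actin saturates. It is worth checking, though, since D1 cells make up only about half of accumbens neurons.

Use one gel for all eight samples alongside pooled control lysate at 100, 50, 25 and 12.5% of your usual load. Read it by fluorescence or digital ECL and normalize to total protein. Even on film, that series will show where the mutants fall. Save the second gel, and if the loss comes out near half, carry on.

If 70% holds, either the protein is enriched in D1 cells or it is also being lost from other cells. Check whether your driver is GENSAT Drd1-Cre, which can remove a floxed gene's mRNA from most accumbens shell D2 neurons too, possibly through recombination during development. That may not apply to your allele, so section the other hemispheres, if they were frozen intact, for in situs with Drd1, Drd2 and a probe confined to the floxed region. Floxed littermates will show any D1 enrichment and give the baseline for whether mutant D2 cells keep normal expression. Add germline-null tissue, if available, to set the background.

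The unchanged cerebellum argues against germline deletion, but a tail PCR for the deleted allele is a cheap confirmation. Weigh the mice too, since a real size difference could matter for behavior.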